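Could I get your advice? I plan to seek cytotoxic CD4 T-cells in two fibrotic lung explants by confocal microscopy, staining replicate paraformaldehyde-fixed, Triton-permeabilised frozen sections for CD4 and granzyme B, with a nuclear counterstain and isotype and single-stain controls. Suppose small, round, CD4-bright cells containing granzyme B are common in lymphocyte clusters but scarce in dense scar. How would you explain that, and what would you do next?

Your interpretation depends first on which other cells could carry both markers. Natural killer cells contain plenty of granzyme B and can express CD4, but that is uncommon and usually weak. They would have to make up much of the CD4-bright population in lymphocyte clusters to change your reading, which is very unlikely. Macrophages are generally larger and dimmer for CD4. Plasmacytoid dendritic cells are the closest mimic, because they are round, express CD4 and granzyme B, and can gather in lymphoid aggregates. They may contribute some cells, but they are usually a small minority and dimmer for CD4 than neighbouring T-cells.

In a crowded cluster, you could also assign granules from a CD8 cell to its CD4 neighbour. Thin confocal sections should largely resolve this, provided you score granules lying within a CD4 rim around a single nucleus.

The distribution needs a denominator too. Dense scar contains few lymphocytes of any kind, so that alone could explain the scarcity. It would not undermine the identification, but it would mean you had not shown selective enrichment of this subset in clusters.

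I would read these as most likely CD4 T-cells with cytotoxic potential, concentrated where lymphocytes are recruited, retained and perhaps stimulated by antigen, with few remaining in mature, matrix-rich scar. Next, I would add CD3 to confirm their lineage, using CD123 or CD303 to identify any CD3-negative cells, and count them in z-stacks both per area and as a fraction of all CD4 T-cells. I would then stain for perforin and look for contacts with cleaved caspase-3-positive epithelial cells, extending the work to more explants and non-fibrotic lung. Two end-stage lungs can establish presence and location, while killing would need a functional assay and a role in fibrosis would remain a hypothesis.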